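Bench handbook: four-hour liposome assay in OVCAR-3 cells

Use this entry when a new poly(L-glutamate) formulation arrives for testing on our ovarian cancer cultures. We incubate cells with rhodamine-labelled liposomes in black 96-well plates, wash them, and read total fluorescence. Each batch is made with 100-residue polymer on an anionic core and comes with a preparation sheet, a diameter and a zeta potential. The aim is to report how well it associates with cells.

1. Look up how the polymer is attached, because charge cannot predict binding. Dense end-grafting can shield liposomes, giving about tenfold less association than bare ones. Adsorption over poly(L-arginine) can give about tenfold more.
2. Include bare liposomes at the same nonsaturating dose, because those expectations derive from only one ovarian line.
3. Report the coated-to-bare ratio after subtracting autofluorescence and normalising for brightness, so that losses show as clearly as gains.
4. Repeat for every polymer and format, because grafts can also help. Lipid-anchored hyaluronan can improve uptake by CD44-rich liver cancer cells.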